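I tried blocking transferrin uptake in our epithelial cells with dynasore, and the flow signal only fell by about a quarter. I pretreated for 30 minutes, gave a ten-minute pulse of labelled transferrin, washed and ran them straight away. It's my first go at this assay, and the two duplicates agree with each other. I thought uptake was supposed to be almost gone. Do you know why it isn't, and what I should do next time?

Most likely you're also measuring surface-bound transferrin. Dynasore doesn't block receptor binding, and ordinary washes leave that signal behind. After the pulse, chill the cells, wash twice for two minutes in ice-cold 0.1 M glycine, 150 mM NaCl, pH 3, then neutralise with cold PBS.

The other possibility is weak inhibition, because serum binds dynasore and its effect reverses quickly. Use a fresh aliquot at 80 µM in serum-free medium during both pretreatment and pulse.

Next time, run DMSO, dynasore and cells labelled on ice, each with and without stripping. The stripped ice sample should approach unstained cells and is your baseline to subtract. Expect roughly 70 to 90% inhibition. If stripping works but uptake persists, try 30 µM Dyngo-4a, with 0.45 M sucrose as a positive control.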